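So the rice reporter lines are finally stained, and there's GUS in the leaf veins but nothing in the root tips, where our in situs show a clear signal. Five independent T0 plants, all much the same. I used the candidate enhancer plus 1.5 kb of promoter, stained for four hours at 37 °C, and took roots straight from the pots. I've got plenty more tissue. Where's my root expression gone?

I'd suspect the sampling and staining first. Roots pulled from pots often leave their growing tips behind, and four hours can miss weak expression. Five matching plants make position effects unlikely.

Stand the plants or rooted tillers in water or nutrient solution for about a week, then take 1 cm tips from fresh white crown roots. Put them in ice-cold 90% acetone for 20 minutes, rinse in buffer, and vacuum infiltrate for 15 minutes with 1 to 2 mM X-Gluc in 100 mM phosphate at pH 7, with 10 mM EDTA, 0.1% Triton and 0.5 mM each of ferricyanide and ferrocyanide. Higher concentrations of those last two sharpen the pattern but cost sensitivity. Stain overnight at 37 °C, splitting a few tips lengthwise, and include wild type and, ideally, a ubiquitin GUS line.

If they stay white while the positive control stains, run RT-qPCR on tips for GUS and the native gene. Finding both points back to detection. Finding neither suggests growth conditions or stage, so try T1 seedlings grown exactly as for your in situs.

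Native transcript alone means the construct probably lacks a root element, perhaps in the first intron, further upstream or downstream. Check your probe's specificity against paralogues, then use root chromatin accessibility data to choose a larger genomic fragment.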